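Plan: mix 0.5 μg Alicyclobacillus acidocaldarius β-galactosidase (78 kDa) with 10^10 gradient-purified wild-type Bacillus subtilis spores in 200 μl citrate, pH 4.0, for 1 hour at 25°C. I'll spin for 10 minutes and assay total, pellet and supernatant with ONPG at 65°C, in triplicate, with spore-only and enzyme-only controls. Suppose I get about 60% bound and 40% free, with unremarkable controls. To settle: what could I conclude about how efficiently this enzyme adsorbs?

Let's start with the spores and ask whether 40% stays free because we ran out of surface. We have about 6.4 pmol of enzyme, or 4 × 10^12 molecules, which is roughly 400 per spore. At roughly 50 nm² each, on a spore of about 4 μm², we cover around 0.5%. Saturation would require usable sites to be extraordinarily sparse, which is unlikely for adsorption to a broadly charged, partly hydrophobic coat.

Now we take the tube and the citrate. At only 2.5 μg/ml, enzyme could stick to plastic, while pH 4 could inactivate it or make it aggregate and pellet. Those effects would distort the split, but substantial losses or sedimentation would show in our enzyme-only control, and that is unremarkable.

Then we have the spin. Ten minutes at ordinary microcentrifuge speed clears spores well. If the pellet traps roughly 10 μl of liquid, free enzyme adds only about two percentage points to the bound fraction.

So, with pellet and supernatant adding up to the total, we can conclude that about 60% of the active enzyme adsorbs under these conditions, or roughly 0.3 μg per 10^10 spores if binding preserves specific activity. That is a valid efficiency at this pH, time and spore concentration, and it is unlikely to reflect a capacity limit.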